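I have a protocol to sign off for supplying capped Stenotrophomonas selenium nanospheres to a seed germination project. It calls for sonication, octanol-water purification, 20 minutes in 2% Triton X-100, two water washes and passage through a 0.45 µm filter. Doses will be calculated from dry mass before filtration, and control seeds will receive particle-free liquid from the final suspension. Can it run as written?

Residual detergent might affect germination, but the control liquid accounts for that. What catches my eye is a size cutoff placed after a surface treatment. A coating can stop working while remaining almost all there, so a light wash can still turn filterable particles into clumps.

Those would stay on our filter. The seeds would be underdosed, and we might call the selenium ineffective.

Triton can aggregate these particles more than boiling 10% SDS, even though it strips less of their lipid-rich cap. Nor would SDS assure their size, which holds in some preparations and grows in others for no known reason. Results elsewhere are mixed enough that I must check ours.

I'll hold the sign-off until three batches have been compared with and without Triton. I want cap lipid, protein and carbohydrate measured, and separately diameter, polydispersity and electron micrographs before filtration. If Triton produces clusters, we'll omit it.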